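An immunologist would naturally assume that mouse cells carrying a Rorc lineage reporter, but lacking T cell receptor staining, are innate lymphoid cells. However, T cells carry the reporter too, and those showing little receptor slip through. They are so numerous that they can dominate the count until another marker, CD5, exposes them.

So when a rare population shares its label with a common one, much of what you measure may be the common one. Now try a problem from cardiology.

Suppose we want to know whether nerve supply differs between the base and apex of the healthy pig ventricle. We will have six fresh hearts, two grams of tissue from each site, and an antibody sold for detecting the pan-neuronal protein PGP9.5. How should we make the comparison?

Again we are seeking a minority through one label. Nerves are our rare cells, and cardiomyocytes are the surrounding crowd. Even weak expression in muscle could bury a nerve gradient or create a false one. And whereas a cytometer can reject unwanted cells, nothing can reject them once they are in a lysate.

In healthy mice, myocytes make roughly three quarters of myocardial PGP9.5, or UCHL1, so homogenate blots cannot report innervation. That estimate is thinly supported, and for pigs it gives us a suspicion, which denervated tissue could test. Meanwhile, keep the tissue intact. Cut sections at matched depths and orientations, and stain for PGP9.5, troponin T and an independent nerve marker such as tyrosine hydroxylase. Set thresholds against muscle at both sites, and measure only fibers outside myocytes, as a fraction of myocardial area.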